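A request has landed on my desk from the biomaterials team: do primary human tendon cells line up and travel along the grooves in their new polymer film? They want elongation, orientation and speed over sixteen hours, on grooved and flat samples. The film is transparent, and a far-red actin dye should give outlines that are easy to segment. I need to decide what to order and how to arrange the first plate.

The dye matters most, since it binds the structure that does the aligning and crawling. SiR-actin makes live HeLa cells bleb and accumulate actin aggregates within six hours, even at 100 nM. Verapamil hastens this, and 500 nM SiR-actin slows their migration. SiR-XActin largely spares them. That comparison is untested in primary cells, so I will choose SiR-XActin and treat distortion as an open risk.

I will add 1 µM to the medium, omit verapamil and incubate for about two hours. Then I will image near 652 nm without washing, keeping the probe in any fresh medium.

The first plate also gets solvent-only wells on both surfaces. I will compare their shapes and movement with labelled wells by transmitted light for all sixteen hours, and inspect the fluorescence for aggregates. Should labelling alter the cells, my first attempt at a fix will be less dye and less light. I expect matching behaviour and no aggregates, and on seeing that I will run the remaining samples at 1 µM.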